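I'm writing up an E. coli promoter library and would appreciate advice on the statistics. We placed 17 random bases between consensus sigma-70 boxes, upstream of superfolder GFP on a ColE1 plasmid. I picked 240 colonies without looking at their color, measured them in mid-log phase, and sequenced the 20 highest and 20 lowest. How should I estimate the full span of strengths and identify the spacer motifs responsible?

The standard analysis takes percentiles and contrasts the two extremes, but it assumes that every variant could form a colony. With your architecture, most may not. Blind picking then samples a truncated distribution, and both extremes can share a motif that made them tolerable.

Before writing, run replicate assemblies of your library, a 15 bp spacer library, and a promoterless library, matching DNA and competent cells. Divide your yield by the control yields, and look for a deficit exceeding replicate spread.

Sequence several dozen clones per library too. Check the extended −10 motif in particular. Its two fixed bases should appear in 1/16 of clones, subject to synthesis bias that the promoterless set will reveal. If it is much commoner, fix it in an otherwise random library to see whether it lowers output.

Reducing translation cannot replace these controls, because the damage may arise from transcription. How widely this happens is unknown. If your controls match, use percentiles as planned. If they show selection, state that the true maximum is at least your highest value.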